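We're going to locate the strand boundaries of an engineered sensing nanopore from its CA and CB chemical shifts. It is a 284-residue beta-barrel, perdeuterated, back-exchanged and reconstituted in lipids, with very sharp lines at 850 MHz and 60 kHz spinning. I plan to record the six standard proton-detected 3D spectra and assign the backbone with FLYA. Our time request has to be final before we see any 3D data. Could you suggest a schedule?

Most people would book just those six spectra and trust the sharp lines. For a barrel this large, however, expect FLYA to assign only about a quarter of the sequence confidently, even with excellent resolution. Some 70 residues would leave most strand ends undefined.

1. Request time for the six plus one complete linking pair. Choose either the 4D (H)COCANH and (H)(CO)CACONH or the 3D (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. This matters most, as it should bring coverage to about half.
2. Give further spectra low priority. They are likely to add only another 5–10% of the sequence.
3. Define the experiments in a custom FLYA library. Use tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, with ten runs, a population of 50 and 15,000 iterations.
4. Accept shifts that agree in at least 80% of runs, keeping stretches of two or more residues with at least two assigned backbone atoms each.
5. Verify and extend those stretches by hand, then mark boundaries wherever the assignments run through the end of a strand.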